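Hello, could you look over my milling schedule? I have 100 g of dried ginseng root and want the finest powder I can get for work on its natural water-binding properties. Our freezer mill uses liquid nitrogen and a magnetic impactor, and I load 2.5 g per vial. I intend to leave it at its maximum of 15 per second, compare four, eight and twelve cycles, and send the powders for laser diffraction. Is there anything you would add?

I would spend your first vials on the rate. Your schedule can only find the best time at 15 per second, and that rate may give particles about double the size you could reach more slowly. More cycles are unlikely to rescue it and can make matters worse. One untested explanation is that rapid field switching turns the impactor around early and softens its blows.

**First, compare rates.** Begin at 10 per second, then run 8, 12 and 15, each with a new 2.5 g portion. Use the same timing throughout: precool for 5 minutes and grind for four 3-minute cycles, cooling for 1 minute in between. Take the most care here, and fill in neighboring settings near the best one. Landing two units away can cost you something like 50% in size.

**Second, score the powders.** Ask the sizing lab for D[3,2], or compute it as 1/Σ(vᵢ/dᵢ), using each bin's diameter dᵢ and volume fraction vᵢ, with the fractions summing to one. Smaller is better. Request the 90th-percentile diameter, D90, too, so that abundant fines do not hide large fragments.

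**Third, set the time.** Using your best rate, run four cycles at each of 1, 2, 3, 4 and 5 minutes. Pick the briefest that does about as well as the longer ones.

**Fourth, replicate.** Grind fresh portions at your selected rate and the settings just above and below it before committing the remaining root.

Should sizing become unavailable, go with 10 per second for four 4-minute cycles. Treat that as provisional, since its basis is just one material on one machine, and it is no guide for ball or rotor mills. A different root, fill or vial calls for another rate comparison.

Finally, leave the ginseng unroasted. Roasting can make it grind finer, but would alter the native material you want to characterize.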